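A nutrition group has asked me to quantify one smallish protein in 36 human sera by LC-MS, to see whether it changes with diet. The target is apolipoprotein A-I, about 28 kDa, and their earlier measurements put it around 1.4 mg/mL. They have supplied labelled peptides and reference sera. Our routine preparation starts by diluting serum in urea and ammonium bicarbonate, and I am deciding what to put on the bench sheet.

A small serum protein and a buffered diluent make me pause. When such a target is scarce, I have to remove the abundant proteins first, and if I do that with acetonitrile, the diluent decides the outcome. Plain water and about 60% solvent can leave small proteins dissolved while albumin precipitates. Buffer salts bring the targets down too early, and urea may hold albumin in solution.

This target, though, is present at over a milligram per millilitre. It is itself one of the most abundant serum proteins, and its peptides will be easy to see in a whole-serum digest. I need no depletion, so there is no precipitation step in which salt could cost me the target. Buffered urea is the right choice, and the routine preparation stands.

1. I will mix 5 µL of serum with 45 µL of fresh 8 M urea in 50 mM ammonium bicarbonate to unfold the proteins.
2. I will add dithiothreitol to 5 mM and leave it for an hour at room temperature, then add iodoacetamide to 15 mM for 30 minutes in the dark.
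3. I will dilute to 500 µL with the bicarbonate buffer, bringing urea below 1 M so that trypsin works well.
4. I will add the labelled peptides and 7 µg of trypsin, roughly one part to fifty of protein, and digest overnight at 37 °C.
5. I will acidify with formic acid, desalt on C18, dry the eluate and redissolve it in 0.1% formic acid.
6. I will inject the samples in random order and convert the ratios of unlabelled to labelled peptide into concentrations, using reference sera digested alongside them.

A pooled serum prepared several times will show the precision, as it does for any batch. I can start tomorrow.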